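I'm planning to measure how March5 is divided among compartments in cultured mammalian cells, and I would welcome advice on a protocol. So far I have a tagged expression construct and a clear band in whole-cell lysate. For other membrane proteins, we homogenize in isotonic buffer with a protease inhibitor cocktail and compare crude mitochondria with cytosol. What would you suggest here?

Your usual procedure could undercount mitochondrial March5, because an appreciable part of the tagged protein can become soluble during the workup. Multiple membrane anchors do not guarantee retention. Ongoing p97/VCP activity is a possible explanation, and your cocktail leaves that ATPase running.

Divide the harvested cells between two ice-cold lysis buffers, one with the p97 inhibitor NMS-873 and one with vehicle. Begin at 10 µM, with no exposure before lysis. Without delay, remove nuclei, bring down mitochondria-rich material at 3,000 × g, and recover peroxisome-rich material from the supernatant at 100,000 × g. Save what remains.

Load the same number of cell equivalents per lane, including input. Detect March5, with TOM20 for mitochondria, PMP70 for peroxisomes and LDH for cytosol. The three March5 signals should add up to the input, and the soluble signal over that sum is your released share.

If NMS-873 shrinks that share, detachment in the lysate is likely. Otherwise, test other concentrations and standing times, since evidence for the inhibitor alone is lacking. Even perfect markers can miss this problem, so finish by imaging whole cells, ideally with endogenously tagged March5.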